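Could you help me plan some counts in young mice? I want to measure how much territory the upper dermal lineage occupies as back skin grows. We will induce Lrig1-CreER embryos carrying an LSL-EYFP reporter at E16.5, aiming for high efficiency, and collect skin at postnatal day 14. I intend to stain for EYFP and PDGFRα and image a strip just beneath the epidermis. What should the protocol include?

Extend your images down through the adipocyte layer. In adult back skin with tdTomato, efficient induction of this driver also labels the dermal sheath, reticular fibroblasts and the occasional Sca1+ cell among the fat. That has not been established for pups or EYFP, but a shallow strip would make your trace look confined whatever its real extent.

Set aside a pregnancy that receives no tamoxifen, and take about three pups with the same genotype, age and hair cycle stage. Use these as your negative control, with identical staining and imaging, rather than relying on the reticular layer.

Outline papillary dermis, arrector pili, dermal papilla, sheath, reticular dermis and adipocyte layer. Take care that cells wrapping the follicles stay out of the reticular count. For each pup and region, divide EYFP+ PDGFRα+ cells by all PDGFRα+ cells, then subtract the corresponding never-induced mean.

If the induced upper dermis is well labelled and neither group has reticular or adipocyte layer label, treat your day 14 trace as restricted. If deep label exceeds background, include those regions in the territory you report.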